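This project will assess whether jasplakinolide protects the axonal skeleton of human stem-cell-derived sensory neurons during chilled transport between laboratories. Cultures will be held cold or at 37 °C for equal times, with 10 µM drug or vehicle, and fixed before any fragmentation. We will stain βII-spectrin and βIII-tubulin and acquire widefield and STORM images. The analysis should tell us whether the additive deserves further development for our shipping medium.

Spectrin coverage and periodicity will be separate primary outcomes. In mouse sensory axons, this dose maintains order in most regions while depleting spectrin from some stretches. Analyzing stained regions alone could therefore exaggerate protection, and pooling bare regions with them would mistake loss for disorder. The evidence comes from one culture system at one dose, so our warm, drug-treated group will establish whether human axons respond similarly. We will not assume that cooling spares coverage.

Unbundled axons will be enrolled using tubulin only. We will favor distal regions, because proximal periodicity appears weak in mouse cultures, and validate that zone in warm vehicle controls.

For coverage, we will register and binarize the widefield channels, thin tubulin to centerlines, and calculate occupancy = spectrin-positive centerline length / total centerline length. One background-derived threshold will apply throughout and will be varied to check the ranking. Gaps must contain continuous, focused tubulin.

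For periodicity, we will autocorrelate 1,900 nm segments binned at 10 nm, average per axon, and subtract the 95 nm trough from the 190 nm peak, both including and excluding empty segments. Retained order with reduced occupancy will be reported as preservation with patchy loss.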